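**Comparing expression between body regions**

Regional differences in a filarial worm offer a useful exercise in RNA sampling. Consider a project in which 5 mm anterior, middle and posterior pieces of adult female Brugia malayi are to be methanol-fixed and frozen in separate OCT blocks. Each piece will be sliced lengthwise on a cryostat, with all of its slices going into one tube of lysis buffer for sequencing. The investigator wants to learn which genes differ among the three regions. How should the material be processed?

The preparation of a block depends on what must survive the cutting. When a thin, methanol-fixed filarial worm is destined for a spatial capture slide, its sections must retain their anatomy. In that setting, re-embedding the frozen piece onto flattened OCT makes intact longitudinal sections easier to get, an advantage recognized through bench practice without formal counts. Better alignment with the blade is the likely explanation, and better support from fresh compound is another possibility.

In the present project, every slice of a piece enters the same lysis tube. Position is recorded by which piece was cut, and the shape of an individual slice carries no information. A tilted worm simply spreads over more slices, all of which are collected. A poorly supported worm tears, and its fragments are collected as well. The original block is therefore suitable, and the standard procedure applies.

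1. Wash the worms three times in PBS, and fix them for 5 minutes in 100% methanol at -20 °C.
2. Stain briefly with hematoxylin to make the tissue visible.
3. Cut the three regional pieces, cover each with OCT in its own labeled mold, and freeze immediately. Store the blocks at -80 °C.
4. Mount a block on the chuck, align its face with the blade and trim away the empty compound.
5. Slice through the entire piece, transferring all the tissue-bearing material to its tube of lysis buffer.
6. Homogenize, extract the RNA and prepare libraries by the usual method.
7. Compare the regions across replicate worms, treating pieces from one animal as matched samples.

The result is one expression profile per piece, which is exactly the resolution that the question requires. The investigator should cut each block as first embedded and send all of its slices, whole or broken, to extraction.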